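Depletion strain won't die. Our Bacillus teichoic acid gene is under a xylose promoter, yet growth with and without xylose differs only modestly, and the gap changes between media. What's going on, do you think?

Most likely the promoter leaks enough to support growth. Glucose represses many xylose promoters, which could explain the media differences.

1. To tighten repression, add 0.2 to 0.5% glucose to xylose-free defined medium, and confirm the construct carries xylR.
2. Existing protein and wall polymer take generations to dilute out. Wash twice, start at OD600 0.01 and keep back-diluting for ten generations.
3. The gene may be dispensable. B. subtilis tagO and tagA mutants survive, and magnesium helps them, so compare magnesium levels between media.
4. Suppressors or an intact native copy can sustain growth. Retest fresh colonies kept on xylose and check the locus by PCR.

Microscopy is the quickest check, since depleted cells become swollen and round. If they remain rods, try CRISPRi or an ssrA degradation tag.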